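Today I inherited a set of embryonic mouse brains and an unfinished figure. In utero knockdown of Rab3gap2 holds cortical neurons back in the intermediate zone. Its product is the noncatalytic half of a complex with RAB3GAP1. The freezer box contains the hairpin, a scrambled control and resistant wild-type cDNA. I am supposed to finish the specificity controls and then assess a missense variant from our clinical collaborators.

The box is missing a RAB3GAP1 plasmid. Neurons keep their own gene, but may not make enough protein to accommodate added RAB3GAP2. If the lone cDNA failed, I could not tell partner shortage from an off-target hairpin.

So the central surgery compares scrambled control with hairpin plus empty vector, either subunit, or both, under one neuronal promoter. If only the combination returns neurons toward control positions after four days, I have good support for specificity. I am extrapolating from sparse evidence on another complex, so I'll check beforehand whether RAB3GAP1 raises the soluble share of RAB3GAP2.

I also want the partner and the pair in otherwise normal cortex to catch overexpression effects, and a Rab3gap1 knockdown to see whether it mimics the defect. I'll find the smallest fully rescuing RAB3GAP2 dose with the partner included.

Only then will I try the variant, again paired and at matched protein levels. Extra partner might prop up a fragile protein, so solubility and activity need their own assays.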